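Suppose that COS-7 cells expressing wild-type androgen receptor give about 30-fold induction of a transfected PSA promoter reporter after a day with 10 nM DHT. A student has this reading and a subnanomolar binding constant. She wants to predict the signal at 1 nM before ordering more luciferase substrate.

The usual calculation scales induction by occupancy, c / (Kd + c), but this ignores the promoter. Light appears only after bound receptors assemble on DNA and activate transcription, so each promoter needs its own midpoint and slope: fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c the concentration. Well below EC50, tenfold dilution divides the induced signal by about 10^n. PSA can rise late and steeply, so predict just 1- to 2-fold at 1 nM, where a tandem-element reporter responds well. Evidence across laboratories is mixed, so titrate both from 0.1 to 100 nM and fit n freely.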